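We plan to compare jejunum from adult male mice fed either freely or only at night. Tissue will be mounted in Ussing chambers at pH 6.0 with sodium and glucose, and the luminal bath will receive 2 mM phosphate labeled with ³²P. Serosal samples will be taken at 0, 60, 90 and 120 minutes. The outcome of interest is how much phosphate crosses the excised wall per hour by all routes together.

The usual first choice is to calculate mucosal-to-serosal flux and compare it between groups, and that is correct for this study.

One direction becomes inadequate when flux at 2 mM is to be interpreted as paracellular. In this preparation absorption exceeds reverse flux, most plausibly with help from a carrier, and a passive permeability calculated from it would be too high. Such a claim would require reversing the gradient in matched tissue at 0 mV. Our outcome, however, covers every route. Any extra phosphate moving in the absorptive direction belongs in the answer.

We will convert serosal counts to nanomoles using the specific activity of the luminal bath, correcting for the volume removed at each sampling. The steady slope of cumulative phosphate against time, divided by exposed area, will give flux in nmol per cm² per hour. Pieces from the same mouse will be averaged, making the animal the unit of analysis.

We will keep the 2 mM design, measure absorption alone and report it as total absorptive flux.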